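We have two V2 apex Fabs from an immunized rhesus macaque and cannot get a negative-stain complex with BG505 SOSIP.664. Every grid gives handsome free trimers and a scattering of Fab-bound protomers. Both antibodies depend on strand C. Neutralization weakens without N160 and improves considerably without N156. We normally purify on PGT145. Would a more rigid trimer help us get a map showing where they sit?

The telling detail is the improved neutralization without N156. That glycan steadies the apex, so your Fabs probably favor occluded-open Env, in which the protomers rotate outward but stay joined. Bound protomers need not mean the Fabs split trimers, and tighter closure could hide the epitope further.

Make an otherwise stabilized N156Q trimer that retains N160. This can bring complexes into plain view.

Be careful with BG505, where some N156 substitutions largely abolish PGT145 recognition and can increase non-native particles. Whether N156Q does so is uncertain, so measure binding before using your column. If it is poor, use 2G12 after confirming binding. Finish with size exclusion and check by EM that the trimers are intact.

Only then incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain. Include parent with Fab and mutant alone.

The evidence is narrow and does not separate glycan from strain effects. If BG505 fails, repeat these checks with CH505 N156Q carrying a chimeric gp41, E64K and A316W, which can be purified on PGT145.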